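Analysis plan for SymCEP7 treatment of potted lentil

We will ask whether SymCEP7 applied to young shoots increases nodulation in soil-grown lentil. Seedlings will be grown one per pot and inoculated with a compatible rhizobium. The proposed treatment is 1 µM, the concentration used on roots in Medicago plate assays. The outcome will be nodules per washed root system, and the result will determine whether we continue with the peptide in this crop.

Nodule counts after peptide treatment reflect both the concentration and the site of application. In plate-grown Medicago, 1 µM SymCEP7 promotes nodulation on roots but inhibits it on cotyledon petioles, where 100 nM has no detectable effect and 10 pM to 10 nM promotes it. Such a reversal has not been established for lentil or for soil, so we will check the dose first. Testing only 1 µM could lead us to discard a useful peptide.

1. We will randomly assign about 24 plants to each of four shoot treatments: water, 100 pM, 10 nM and 1 µM. Including the two low doses is the most important part of the design.
2. We will prepare the solutions in sterile water from peptide over 95% pure. Each plant will receive 10 µl at the same position on the shoot, beginning at inoculation, with daily top-ups for five days.
3. At 14 days after inoculation, someone unaware of the treatments will wash the roots and count nodules.
4. For each dose, we will report the mean count minus the water mean, with a 95% confidence interval adjusted for the three comparisons. We will neither pool the doses nor fit one straight line through them, since either could obscure effects in opposite directions.
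5. If only low doses increase the count, we will adopt a low dose. If 1 µM increases it too, either is acceptable.
6. If no dose increases the count, we will test shoots across tenfold concentration steps. We will also verify the peptide batch on Medicago roots on plates, applying 1 µM about 48 hours before inoculation.

If there is no bench space for this preliminary comparison, the shoot treatment will be 10 nM. Otherwise, we will take the selected dose into a fresh set of plants and base the decision about lentil on its performance against water.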